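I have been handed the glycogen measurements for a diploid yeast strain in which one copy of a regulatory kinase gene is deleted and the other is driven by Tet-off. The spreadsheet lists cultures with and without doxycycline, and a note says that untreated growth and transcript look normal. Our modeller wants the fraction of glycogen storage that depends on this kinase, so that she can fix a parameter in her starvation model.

Her model describes normal cells, so my denominator has to be wild-type glycogen, W. I have only the untreated value U and the repressed value R. With one allele and a foreign promoter, this strain might already store too little, whatever its growth and transcript say. Sending 1 − R/U would then build an underestimate into every simulation.

I need the parent measured alongside it, plus an add-back carrying the kinase gene with roughly 1 kb of native flank on each side. I will run independent cultures of all three, with and without doxycycline, and divide R by any fold change the drug causes in the parent.

I will read U/W first. A tight interval around 1 makes the existing comparison usable. A low value that the add-back restores belongs in the kinase's contribution. Failed rescue sends me looking for another mutation or a construct problem.

After checking a second transformant, I will send 1 − R/W, noting that complete loss could do more. Until then, her parameter stays unfixed.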